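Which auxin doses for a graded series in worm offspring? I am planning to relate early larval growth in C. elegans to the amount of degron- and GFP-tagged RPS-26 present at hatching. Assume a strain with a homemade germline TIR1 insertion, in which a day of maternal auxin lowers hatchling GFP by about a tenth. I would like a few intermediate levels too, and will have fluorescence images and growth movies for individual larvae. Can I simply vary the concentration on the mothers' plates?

Yes, titrating the dose is a workable way to do this.

The thing to watch for in maternal treatments is a germline driver that never lowers the protein in the offspring. That happens for RPS-26 with a gld-1p::TIR1 line, whereas sun-1p::TIR1 does deplete hatchlings. Your insertion already lowers GFP at hatching, which is exactly what you need from it, so rebuilding the strain would gain you nothing.

Hold the temperature, feeding and exposure time constant. Use your working concentration, a few lower ones such as a half, a quarter and an eighth of it, and untreated mothers of the same strain. Let all the embryos hatch without auxin.

Measure GFP per pixel in plenty of fresh hatchlings, as the steps between doses will be small. Image every 10 minutes and calculate growth from about 2.5 to 6 hours after hatching, since the deficit largely disappears during L1. Plot growth against measured GFP, without assuming that depletion is proportional to dose.

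Keep your driver and run the series.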